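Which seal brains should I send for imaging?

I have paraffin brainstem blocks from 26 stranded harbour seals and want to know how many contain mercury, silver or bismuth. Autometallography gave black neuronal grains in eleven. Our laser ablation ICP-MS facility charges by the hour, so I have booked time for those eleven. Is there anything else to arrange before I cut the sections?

Sending only stained animals is the natural choice, but it risks an undercount. Although more sensitive, the stain develops only reactive inorganic deposits, whereas ablation detects any chemical form. Map adjacent sections from all 26, and let neither test screen for the other. Limited evidence suggests that half or more of unstained human locus ceruleus samples hold metal, usually silver. Your negatives will give the rate for seals. Where both tests are positive, attribute grains to silver only if potassium cyanide pretreatment of another section, under cyanide safety rules, abolishes them.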